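Preparing a sample can erase the very thing to be measured. Today's reading gave me two examples. When a myosin is captured on beads and washed, its most tenacious light chain stays, while calmodulin can disappear, probably because it unbinds faster. The resulting list omits a major part of the working motor.

Similarly, macrophages freed from plastic by a long, warm enzyme treatment show less of the surface marker CD11b. The enzymes probably clip it, so the cells seem naturally poor in it. Being loosely bound or exposed appears to be the common liability.

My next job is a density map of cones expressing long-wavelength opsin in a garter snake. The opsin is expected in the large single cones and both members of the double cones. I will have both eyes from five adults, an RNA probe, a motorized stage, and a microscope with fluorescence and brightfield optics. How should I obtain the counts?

Getting a probe into whole tissue means permeabilizing and washing it, which endangers anything projecting from its surface. The cones would be my calmodulin or CD11b. I might record stripped areas as naturally sparse ones and put the peak in the wrong place.

In fish, wholemount hybridization can lower and distort cone counts, probably by removing photoreceptors. Whether snakes suffer equally needs checking. I will orient both eyes and hybridize one, solely to establish which shapes carry the opsin in each region. The other, fixed and unhybridized, will supply counts at some 200 systematic random sites. If the expected identities hold, my density is large singles plus twice the pairs, divided by frame area. Lower labelled densities in matching regions would suggest loss or failed labelling, and I will build the map from the morphological counts.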